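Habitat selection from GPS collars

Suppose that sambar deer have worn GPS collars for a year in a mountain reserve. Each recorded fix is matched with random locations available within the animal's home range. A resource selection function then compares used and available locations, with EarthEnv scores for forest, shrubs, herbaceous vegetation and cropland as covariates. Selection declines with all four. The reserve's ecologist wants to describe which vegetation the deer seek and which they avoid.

Negative coefficients do not yet establish avoidance. EarthEnv merges several classified maps, so its scores reflect agreement among those maps as well as cover. Where the sources conflict, every class receives a modest score. Deer using badly mapped slopes can therefore seem to shun all vegetation.

For each pixel, calculate certainty as C = max(p1, ..., pK), where each p is a class score. Omit open water, but use every land class, including those absent from the selection function. Map C beside predicted selection, and compare its distribution at used and available locations. The available locations supply the benchmark, since no accepted cutoff exists.

If favoured locations have low C, report that use was concentrated where land cover was uncertain. Do not substitute a claim about edges, because mosaics, vegetation that fits no class and mapping errors all leave this signature. Only field plots or independent, finer imagery can distinguish them, and the size of any bias is unknown without such checks. High C together with selection for a plausible class would be more reassuring.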